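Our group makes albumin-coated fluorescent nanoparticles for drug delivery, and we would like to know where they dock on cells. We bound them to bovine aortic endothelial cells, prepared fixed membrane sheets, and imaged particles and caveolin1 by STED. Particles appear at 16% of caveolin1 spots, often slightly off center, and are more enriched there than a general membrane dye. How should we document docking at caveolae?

The off-center signal on a small minority of spots catches my attention. It could reflect real docking, but particles at adjacent clathrin-coated pits would look similar. The two structures are often close enough for their signals to merge in STED. Your dye does not concentrate at pits, so it cannot test this, and neither can scrambling particle positions.

Add a spectrally separate clathrin heavy chain stain to sheets carrying both existing labels. Mark each caveola positive if particle signal exceeds background within about 75 nm of its center, and tally particles on clathrin, rims included. Then work out the positive fraction separately for caveolae close to and remote from clathrin. Begin at 100–150 nm from the coat edge and try other distances, as this safeguard has not been validated.

Calibrate using cavin1 for caveolae and dynamin2 for clathrin-associated signal. Docking is supported if remote caveolae retain particles above chance and the dynamin2 level. If only those bordering pits are positive, withhold the claim and correlate with platinum replica electron microscopy.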